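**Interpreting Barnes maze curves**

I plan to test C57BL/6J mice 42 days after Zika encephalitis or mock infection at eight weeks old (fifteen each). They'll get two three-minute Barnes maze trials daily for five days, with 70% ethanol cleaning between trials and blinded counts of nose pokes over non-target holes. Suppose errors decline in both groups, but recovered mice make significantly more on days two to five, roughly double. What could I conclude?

A mouse placed on the maze is six weeks past infection and no longer acutely ill. After brief handling, it finds itself exposed on an open platform and searches for shelter. Ethanol cleaning has removed useful scent trails, so improving across trials depends largely on what it remembers. Waits and transfers are the same for both groups.

Lingering weakness could change that search, but a slow mouse mainly takes longer, without having to inspect more wrong holes. Within three minutes, it would probably make fewer pokes. Hyperactivity or reduced motivation to escape could add pokes, but would need to be pronounced to double them, and should be evident from the first day. A gap emerging on day two, once there is something to remember, fits poorer learning better. Similar first-day errors and running speeds would reinforce this.

The reasonable conclusion is that mice recovered from Zika encephalitis have a persistent impairment in Barnes maze spatial learning. They still learn, as their declining errors show, but less effectively than mocks, and altered mobility is an unlikely explanation. The curves alone do not separate poorer acquisition from poorer retention or less use of a spatial search strategy, nor identify the underlying lesion.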